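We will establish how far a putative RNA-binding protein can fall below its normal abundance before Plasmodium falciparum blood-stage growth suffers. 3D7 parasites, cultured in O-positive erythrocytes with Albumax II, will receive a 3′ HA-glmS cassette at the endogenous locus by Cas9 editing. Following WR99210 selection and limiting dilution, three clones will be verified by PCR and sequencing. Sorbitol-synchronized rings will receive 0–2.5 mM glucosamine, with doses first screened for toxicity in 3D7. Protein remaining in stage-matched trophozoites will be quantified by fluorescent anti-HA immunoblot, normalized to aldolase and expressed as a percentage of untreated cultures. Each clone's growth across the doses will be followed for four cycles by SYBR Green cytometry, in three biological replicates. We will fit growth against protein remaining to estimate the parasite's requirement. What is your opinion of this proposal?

Let's sketch the final graph, with growth on the vertical axis and protein remaining on the horizontal, and ask how a smooth curve shared by three clones could give the wrong requirement.

Glucosamine toxicity could depress growth, but the parental screen addresses that. A shift in developmental stage could mimic protein loss, but we compare matched trophozoites, and fluorescent detection against aldolase is reasonable for quantification. Three verified clones make an incidental mutation unlikely to explain the phenotype, while four cycles allow modest defects to accumulate. Knockdown might be too shallow to impair growth, but we would recognize that and report a bound.

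Now look at the point marked 100%. It represents the untreated edited parasite, whereas our question concerns normal abundance. Inserting HA-glmS changes the protein's tail and the transcript's 3′ end, either of which can alter stability. The parasite also makes its own glucosamine-6-phosphate, so some ribozyme cleavage may occur before we add anything. Every clone would share that shift, and anti-HA cannot reveal it because parental 3D7 has no tag.

For illustration, suppose editing leaves 40% of the native amount, and growth falters when we halve that. We would report a requirement of 50% when the true figure is 20%. Healthy growth without glucosamine would not warn us, because the spare capacity we want to measure would conceal the initial loss. An inactive M9 ribozyme line would expose basal cleavage, but would still carry the tag and altered transcript.

I would proceed with one addition: measure the protein in each untreated clone against stage-matched parental 3D7, using targeted mass spectrometry of shared peptides or a validated antibody to the native protein, and rescale the curves accordingly. I cannot tell how large the shift will be at this locus, but I am confident that the present controls would miss it. Without that comparison, we risk misjudging, and most likely understating, how much loss the parasite tolerates.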